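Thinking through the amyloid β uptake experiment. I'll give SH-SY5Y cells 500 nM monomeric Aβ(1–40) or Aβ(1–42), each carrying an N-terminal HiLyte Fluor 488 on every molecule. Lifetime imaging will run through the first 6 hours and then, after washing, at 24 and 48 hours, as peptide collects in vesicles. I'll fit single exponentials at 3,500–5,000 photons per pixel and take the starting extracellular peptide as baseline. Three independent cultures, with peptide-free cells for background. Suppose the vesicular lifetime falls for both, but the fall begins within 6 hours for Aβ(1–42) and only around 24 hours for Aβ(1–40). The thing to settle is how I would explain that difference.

If faster aggregation proved to be the wrong explanation, the likeliest hidden step would be accumulation. With every molecule labelled, greater uptake of Aβ(1–42) might cause earlier self-quenching through crowding alone, which neither control would reveal. However, free dyes must approach within several nanometres, requiring roughly millimolar concentrations, thousands of times the applied dose. Either peptide would be expected to assemble well before that point in an acidic vesicle. Crowding of true monomers is therefore an unlikely explanation, although greater uptake could hasten real aggregation.

A second possibility is that the vesicle environment shortens the lifetime relative to the extracellular baseline. This could offset the absolute values by a few tenths of a nanosecond, but both peptides carry the same dye into broadly the same compartments. Vesicular Aβ(1–40) holding steady during the early hours provides an internal comparison, and a shared offset would not explain a progressive early fall in only one peptide. The photon counts are ample for following such a trend.

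The best explanation is that Aβ(1–42) assembles sooner once concentrated in endosomes and lysosomes. Its two additional hydrophobic residues, isoleucine and alanine, favour nucleation, bringing the labels together and quenching them earlier, while Aβ(1–40) has a longer lag. Comparing vesicles at similar peptide loads would show how much faster uptake also contributes. Because no images fall between 6 and 24 hours, the Aβ(1–40) onset should be placed within that interval, and the lifetime change should be described as assembly without specifying oligomers or fibrils.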